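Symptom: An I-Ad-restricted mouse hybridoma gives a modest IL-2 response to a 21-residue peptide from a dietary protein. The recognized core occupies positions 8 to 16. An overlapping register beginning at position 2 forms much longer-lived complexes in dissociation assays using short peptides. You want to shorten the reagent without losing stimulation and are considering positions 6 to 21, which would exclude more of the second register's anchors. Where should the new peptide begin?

Begin at position 4, keeping four native residues before the core. This already removes the other register's first anchor. Cutting to 6 retains the conserved backbone contacts but discards two residues that may supply severalfold potency and part of the maximal response.

Those dissociation rates do not prove competition. Short test peptides may also understate your register's stability because they lack its flank. Suspect competition only when disrupting the other register improves stimulation.

Make versions beginning at 4, 5 and 6, all ending at 21 with identical terminal chemistry and a native core. Add one beginning at 4 with glycines at 4 and 5. It separates length from side-chain effects, and you should expect only partial rescue if the flank matters.

Assay them beside the parent and fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose). Go shorter only when repeated runs preserve both EC50 and maximum. Support for the four-residue default comes mostly from one epitope on one allele, so let these curves decide.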